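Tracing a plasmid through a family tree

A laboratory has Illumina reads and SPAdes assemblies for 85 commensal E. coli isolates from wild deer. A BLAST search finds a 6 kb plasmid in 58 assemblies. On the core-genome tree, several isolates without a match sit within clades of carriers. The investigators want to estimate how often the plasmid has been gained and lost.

Verify the 27 negatives first, because each false absence can add a loss that never happened. SPAdes can drop an entire plasmid from both contigs and graph even when the reads suffice to rebuild it.

Map each negative isolate's trimmed reads to the plasmid together with its own assembly. Score it present if coverage is nearly complete and median plasmid depth divided by median chromosomal depth resembles that of confirmed carriers. Try recovering those plasmids with plasmidSPAdes. Code absence only where adequately deep reads lack plasmid-specific coverage, leave doubtful tips unknown, and then count events.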